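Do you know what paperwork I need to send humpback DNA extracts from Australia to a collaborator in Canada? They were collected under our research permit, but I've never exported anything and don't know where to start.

Humpbacks are on CITES Appendix I, which covers DNA extracts, so you will normally need both an Australian export permit and a Canadian import permit. Your research permit is unlikely to cover export. Allow around three months, and longer if possible.

1. Ask both research offices whether your institutions are registered for CITES scientific exchange. If so, you may be able to use exchange labels instead of permits, but get written confirmation that your whale extracts and intended use qualify.

2. Contact the wildlife trade office at Australia's federal environment department, DCCEEW. Cetaceans have additional protection under the EPBC Act, so send your permit and ask whether transfer and export need further approval.

3. Have your collaborator contact the CITES office at Environment and Climate Change Canada now, because the import permit generally comes first for Appendix I species. They should also check whether the Canadian Food Inspection Agency has requirements for purified whale DNA.

4. Apply for the Australian export permit with the Canadian permit, your collection permit, ethics approval, a project summary and a sample list giving the species (Megaptera novaeangliae), collection dates, locations, tube numbers and volumes.

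5. Arrange a material transfer agreement in the meantime, covering use, data and leftovers, and check for any benefit-sharing conditions attached to collection. Returning leftovers will need its own CITES paperwork.

6. Book a courier that explicitly accepts CITES material, as many don't. Include the original permits, a customs invoice with a nominal value, and a letter describing the contents as purified, noninfectious DNA for noncommercial research. Confirm who will get the permits validated at each border.

Ship only once all approvals are in hand, and make sure the contents match them exactly, since discrepancies can lead to seizure. DNA in TE in screw-cap tubes travels well on cold packs, which avoids dry ice rules. Keep half of each extract at home.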